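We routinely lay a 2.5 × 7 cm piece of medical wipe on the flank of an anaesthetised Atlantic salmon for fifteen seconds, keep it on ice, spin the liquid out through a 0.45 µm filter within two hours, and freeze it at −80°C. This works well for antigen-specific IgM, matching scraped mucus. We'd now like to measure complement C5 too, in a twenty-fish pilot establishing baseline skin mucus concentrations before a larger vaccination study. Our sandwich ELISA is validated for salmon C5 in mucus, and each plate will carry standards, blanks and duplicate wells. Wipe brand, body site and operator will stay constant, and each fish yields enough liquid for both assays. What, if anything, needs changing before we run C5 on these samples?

Your ELISA will report the C5 in the liquid that leaves the wipe and filter. Its validation in mucus, together with your standards, blanks and duplicates, covers the measurement itself, and volume isn't limiting. What remains is whether that liquid represents the mucus on the fish.

Degradation or complement activation could alter the signal, although chilling and prompt freezing should limit both. The filter's pores are far larger than C5, so free protein won't be sieved out. Binding is harder to dismiss. A small volume of mucus meets a large area of fibre and then a membrane, and a scarce protein can lose much of its total to those surfaces. Complement can also activate on foreign materials, and any C5 associated with cells or mucin aggregates may stay behind.

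The IgM agreement shows that you collect mucus without much net dilution or loss of IgM. It doesn't establish recovery of a different protein with different surface interactions. Keeping the brand, site and operator constant would simply make any loss consistent, and plate standards never touch the wipe. You could therefore get tight duplicates and a low or undetectable baseline from fish with plenty of C5. That is a risk rather than a known loss, but it bears directly on the concentrations your vaccination study will rely on.

Before running the twenty fish, check C5 recovery through the collection procedure. Pool scraped mucus from a few fish, avoiding blood, and confirm that its C5 is measurable. Pass replicate aliquots through the wipe and filter at your usual volume and timing, and compare them with matched aliquots held on ice and cleared only by centrifugation. If they agree within the assay's precision, use your wipe samples unchanged. If they don't, use scraped mucus for C5 and keep the wipes for IgM.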